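A drug vehicle is meant to get an insoluble compound into an animal and do nothing more. I've been reading that some solvent mixtures ease infection and inflammation in mice, even when injected far from the infected site. A useful anti-infective then looks unimpressive beside its vehicle.

My other reading concerns bacteria engineered to capture non-infectious virus particles. Control particles without the target protein can cling unexpectedly well, probably through sugars on their remaining proteins, so subtracting them removes real capture too. Both controls imitate the thing being tested.

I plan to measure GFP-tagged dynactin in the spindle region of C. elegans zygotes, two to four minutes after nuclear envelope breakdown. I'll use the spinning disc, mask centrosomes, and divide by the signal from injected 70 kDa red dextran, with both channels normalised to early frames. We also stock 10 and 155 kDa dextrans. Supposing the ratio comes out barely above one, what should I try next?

A ratio against a lone reference can't distinguish neither signal rising from both rising. Wherever the reference responds as the subject does, a real response looks like none. Dextran is my equivalent of the solvent and the control particles, and it is known to accumulate in this region after breakdown. My ratio would be too low by its fold enrichment, and I could abandon dynactin for no good reason.

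The other bottles are unlikely to rescue me, since different sizes accumulate almost simultaneously. Nor can I borrow the competing sugar that helps in the capture assay, because nobody knows what draws dextran in.

I should switch to polyethylene glycol (PEG), which doesn't accumulate here, though the evidence is slim. I'll inject gonads with nonreactive rhodamine-PEG, guessing 20–40 kDa to start, and allow at least three hours. Its spindle-to-cytoplasm ratio should start low and plateau near one, like the final level of free GFP in separate embryos. If it overshoots, I'll change the dye or polymer. If it passes, I'll remeasure dynactin against that plateau and plot both curves.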